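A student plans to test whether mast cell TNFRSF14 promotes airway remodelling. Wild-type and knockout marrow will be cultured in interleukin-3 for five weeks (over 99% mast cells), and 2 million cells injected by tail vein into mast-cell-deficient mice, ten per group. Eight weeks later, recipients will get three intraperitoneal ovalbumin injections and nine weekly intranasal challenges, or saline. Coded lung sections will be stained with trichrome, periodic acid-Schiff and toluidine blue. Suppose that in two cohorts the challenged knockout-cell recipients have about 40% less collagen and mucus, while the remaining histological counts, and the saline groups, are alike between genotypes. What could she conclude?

I first want to know what separates the two challenged groups besides the receptor. Knockout cells might reach the lung, survive or expand less well, and fewer mast cells could mean less remodelling. To explain a 40% reduction, though, I would expect a substantial shortfall in their numbers. Toluidine blue stains mast cells, and those counts are alike between genotypes in both challenged and saline animals. The experiment has therefore checked this possibility, and a difference too small to see is unlikely to account for so large an effect.

Could the cultures have differed in some other way? Both receive five weeks in interleukin-3 and exceed 99% mast cells, so contaminating marrow cells are an unlikely cause. Purity doesn't prove identical maturation, but equal persistence in the lung and matching saline baselines give me no reason to suspect a general defect in the knockout cells.

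Then I ask whether the peculiarities of the model really cancel. Mast-cell-deficient hosts can have other abnormalities, and injected cells do not reproduce the normal airway distribution. Both groups share these features, so they cannot generate the genotype difference by themselves. They could change its size relative to a normal mouse, but she is asking whether the receptor promotes remodelling, and that comparison holds.

She could conclude that TNFRSF14 on mast cells promotes allergen-induced collagen deposition and mucus production in this engraftment model, without a detectable change in lung mast cell numbers. The 40% belongs to this model, and the result does not identify the ligand or mediator involved, or say whether the receptor acts during sensitisation, challenge or both.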